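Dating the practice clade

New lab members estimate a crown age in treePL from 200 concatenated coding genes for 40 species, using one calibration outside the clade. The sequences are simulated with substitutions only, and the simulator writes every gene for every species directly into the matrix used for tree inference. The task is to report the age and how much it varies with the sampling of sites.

Re-dating under alternative alignments and filters matters when processing could alter relative branch lengths. Here the simulator supplies the true, complete alignment, so an ordinary bootstrap answers the question.

1. Estimate branch lengths and cross-validate smoothing, because smoothing controls how much rates may vary.
2. Resample sites and re-estimate branch lengths for each replicate, to capture sampling variation.
3. Date the original tree and all replicates with the same calibration, so that they are comparable.
4. Report the age and the central 95% of replicate ages, stating the calibration and model on which they depend.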